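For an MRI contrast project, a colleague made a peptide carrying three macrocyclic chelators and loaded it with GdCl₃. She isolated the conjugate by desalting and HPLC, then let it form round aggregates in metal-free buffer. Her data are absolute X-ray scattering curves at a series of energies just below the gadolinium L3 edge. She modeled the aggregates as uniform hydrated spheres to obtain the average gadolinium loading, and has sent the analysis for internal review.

The analysis is suitable as it stands. Uniform-sphere fits become misleading when aggregates grow amid surplus lanthanide salt, which can collect inside them and be mistaken for bound metal. Only then is there reason to give the salt a phase of its own.

Here, purification removed the free gadolinium before assembly, and the buffer supplied no more. The resonant signal therefore belongs to chelated ions. She should divide the fitted gadolinium number density by the conjugate number density and report that loading with its uncertainty, expecting at most about three.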